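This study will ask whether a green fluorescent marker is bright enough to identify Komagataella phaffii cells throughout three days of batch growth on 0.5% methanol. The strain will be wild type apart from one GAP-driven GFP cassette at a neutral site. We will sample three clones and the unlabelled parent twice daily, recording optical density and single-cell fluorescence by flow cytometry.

The analysis will treat these clones as ordinary labelled cells. A single GAP-driven cassette causes trouble on methanol when it is the cell's only source of the activator Mit1. It then supplies too little activator, transcripts for methanol metabolism fall, and growth slows. Here MIT1 remains under its own promoter, and the cassette encodes a marker that the cells do not need for growth. Extra copies and a copy-number series are therefore unnecessary.

For each sample, we will gate single cells by scatter and set the positive threshold at the 99th percentile of fluorescence in the unlabelled parent from the same time point. Instrument settings will stay fixed. We will report median fluorescence and the fraction of cells above the threshold, with the clone as the unit of replication, and plot both alongside optical density to show brightness at each stage of growth.

The marker will be accepted if at least 95% of cells score positive at every sampling. We will proceed with the single GAP-driven cassette as designed.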